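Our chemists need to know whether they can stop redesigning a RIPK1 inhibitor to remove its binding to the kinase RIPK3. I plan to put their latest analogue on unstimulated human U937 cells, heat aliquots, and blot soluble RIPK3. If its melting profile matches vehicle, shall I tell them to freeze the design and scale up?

A compound can bind RIPK3 without visibly changing that profile. The inhibitor GSK′872 binds the purified kinase domain but shows no shift on blots from unstimulated U937 cells, so your result could not justify scaling up.

Instead, heat 6.5 µg of purified human domain in 25 µl with SYPRO Orange dye to find its melting temperature. Test the analogue from 30 µM downward against vehicle and 30 µM GSK′872, then verify with an enzyme activity assay. Approve the design if GSK′872 responds in both tests and the analogue responds in neither.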